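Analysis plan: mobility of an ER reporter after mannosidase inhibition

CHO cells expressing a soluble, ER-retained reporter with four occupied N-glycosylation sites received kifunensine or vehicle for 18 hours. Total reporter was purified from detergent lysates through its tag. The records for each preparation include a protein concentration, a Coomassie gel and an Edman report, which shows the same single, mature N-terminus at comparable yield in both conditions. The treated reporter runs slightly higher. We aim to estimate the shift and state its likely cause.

The matching mature N-termini are the important detail, because they show that the signal peptide has been removed at the same position in both conditions.

A small shift after long kifunensine exposure is ambiguous when a protein loses its signal sequence slowly. Overexpressed EDEM1, for example, can remain shifted after its N-glycans are removed, possibly because more of it stays uncleaved. That explanation is unproven, but a retained signal sequence would add roughly 2–4 kDa and could pass for extra mannose. Such proteins need a comparison after PNGase F digestion before a cause is assigned. Our reporter is cleaved in both preparations, so we will use the ordinary mobility analysis.

1. We will run equal amounts of reduced, denatured reporter from each condition in adjacent lanes, with markers on the same gel.
2. We will divide the migration distance of each band by that of the dye front, then fit log molecular mass against this ratio for the markers that bracket the reporter.
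3. We will read the apparent mass at each band's center and subtract the vehicle value from the treated value. Independent preparations will be analyzed separately to show the spread.
4. We will compare the shift with the expected glycan increment, which is 162 Da multiplied by the number of occupied sites and the extra mannoses per site. Four glycans retaining one to four mannoses each would add about 0.6–2.6 kDa.
5. We will report a reproducible shift of about this size as consistent with reduced mannose trimming. We will not convert it into an exact mannose count, because glycoprotein mobility gives only an approximate mass.

Retained mannose is the appropriate reading for this reporter, and the plan needs no additional digestion or membrane extraction to investigate signal retention.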